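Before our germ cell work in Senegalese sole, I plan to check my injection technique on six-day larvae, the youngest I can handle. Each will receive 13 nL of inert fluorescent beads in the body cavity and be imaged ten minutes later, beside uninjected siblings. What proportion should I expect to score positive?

Autofluorescence needn't worry you, since the siblings will show you the background.

Picking hosts simply for their youth can backfire when a graft has to establish itself, because the receiving tissue may not be ready. In sole, germ cells incorporate less than half as often at six days as at the onset of metamorphosis, around day 10 at 22 °C, possibly because the gonad accepts them only briefly.

That penalty needs living cells that must colonise a gonad. Your beads only have to sit in the cavity for ten minutes. Expect a signal in essentially every larva where the dose goes in and stays in, so the proportion will reflect your technique. Use the six-day larvae as planned, and count blanks as misses or leaks.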